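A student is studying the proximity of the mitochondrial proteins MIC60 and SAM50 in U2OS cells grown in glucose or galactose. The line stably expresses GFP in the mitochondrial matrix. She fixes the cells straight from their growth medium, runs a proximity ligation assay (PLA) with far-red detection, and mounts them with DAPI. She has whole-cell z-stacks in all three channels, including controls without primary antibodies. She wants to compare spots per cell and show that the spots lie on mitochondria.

**1. When should PLA counts and mitochondrial location come from different coverslips?**

They should when live cells are loaded with MitoTracker Red CM-H2XRos before fixation. This can reduce the spots detected, although evidence on the size of the loss is thin. Counts then belong on dye-free coverslips, with parallel stained ones supplying location and mitochondrial content.

**2. Does this student need a second set?**

No. Her mitochondria are marked by expressed GFP, and the cells were never loaded with dye. The cause of that undercount is absent, so she can take both readouts from the images she has.

**3. How should she analyze them?**

She should make maximum projections, choose one threshold using the negative controls, and divide total spots by nuclei in each condition. For location, she should overlay spots on GFP in single optical planes, because projections can create false overlap. Finally, she should measure mitochondrial volume per cell from the GFP stacks. If it differs between media, she should also report mean spots per cell divided by mean volume per cell.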